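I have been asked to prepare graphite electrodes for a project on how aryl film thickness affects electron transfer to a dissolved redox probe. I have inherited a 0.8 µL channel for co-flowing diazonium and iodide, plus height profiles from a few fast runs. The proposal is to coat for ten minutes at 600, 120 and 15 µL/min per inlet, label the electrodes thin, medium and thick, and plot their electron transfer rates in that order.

I cannot trust those labels. Volume divided by total flow gives residence times of 0.04, 0.2 and 1.6 seconds, and the last could leave a mere monolayer. Radical generation also releases iodine, an extremely efficient radical trap, and its buildup appears to starve growth at slow flow. My supposedly thick electrode could be two or three times thinner than assumed, and I would mistake its fast response for an electronic effect.

First I will make films at all three flows for equal times, scratch to bare graphite, and measure heights by atomic force microscopy at one channel position. The reversal is documented in only one geometry, so I need to locate our own maximum. I will also map along the channel, since a rise followed by thinning would warn against slowing further. Raman D/G cannot substitute, because it reports bonds to graphite and misses added layers.

Then I will fix the best flow and vary duration from a minute to a couple of hours. I will check for pinholes and plot transfer rates against measured thickness.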